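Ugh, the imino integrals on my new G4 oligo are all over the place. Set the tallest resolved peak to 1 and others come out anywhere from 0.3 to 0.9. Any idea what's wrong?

With a new G4 oligo, the likeliest cause is a mixture of folds, each giving peaks in proportion to its population. Count the signals between 10.5 and 12 ppm. One fold normally gives four per tetrad, so more than twelve for a three-layer design, especially with extra aromatic or methyl peaks, points to a mixture. Try diluting to 50 to 100 µM in about 20 mM potassium phosphate and 70 mM KCl, heating to 95 °C for five minutes, and comparing slow cooling with snap cooling. Ratios that change with annealing support competing folds, while concentration dependence or a broad underlying hump suggests multimers.

Next is the measurement itself, which is the quickest thing to check. Presaturation (zgpr on a Bruker) weakens exchanging iminos, while jump-return and binomial WATERGATE excite unevenly. Use excitation sculpting with water flip-back, or put the excitation maximum near 11.5 ppm. Allow a 5 s relaxation delay and correct the baseline before integrating.

Even with good settings, exposed iminos on the outer tetrads can lose intensity through water exchange. If the count is right and the weak peaks recover at 5 to 10 °C or around pH 6, the sample is probably fine.

Your reference could also be two coincident protons, which would put single ones near 0.5, although that alone wouldn't explain the whole spread. Set the entire imino region to the expected proton count instead, and fit lineshapes where peaks crowd together.

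I'd start with one properly acquired spectrum at 25 °C and another at 5 °C. If you see one set of aromatics and the expected imino count, carry on with assignment, because imino integrals are rarely equal. If a mixture survives reannealing, try lower potassium, then screen a few variants with different flanking bases or with surplus guanines replaced by thymine. Adding a flanking thymine or two is particularly useful if the oligo starts with G, since exposed 5′ tetrads tend to stack into dimers.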